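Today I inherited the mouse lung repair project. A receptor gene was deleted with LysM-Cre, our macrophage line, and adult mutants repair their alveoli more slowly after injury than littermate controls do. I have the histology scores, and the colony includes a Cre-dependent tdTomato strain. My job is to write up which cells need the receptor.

I can't write "macrophages" until I know where Cre has acted in these lungs. LysM-Cre also reaches neutrophils and some alveolar type II cells, and littermate controls cannot separate their contributions.

I'll cross in tdTomato, collect lungs at the same age and time after injury, and identify cell types with independent markers. For each type, I'll divide red cells by all cells of that type. My conclusion will list every substantially labeled population, since any of them could explain the slow repair. Singling out macrophages will take a more selective, similarly checked line.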